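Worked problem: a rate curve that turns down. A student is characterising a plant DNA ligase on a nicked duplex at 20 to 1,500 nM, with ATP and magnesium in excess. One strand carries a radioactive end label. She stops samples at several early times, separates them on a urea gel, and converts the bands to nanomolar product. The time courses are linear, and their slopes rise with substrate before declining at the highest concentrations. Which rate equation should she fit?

The usual response to a downturn is to fit substrate inhibition, and its weakness is that it trusts the signal to keep pace with the product. That trust can fail with molecular beacons, whose brightening may lag at concentrations of a few hundred nanomolar and above. A beacon user must confirm the decline by another readout before blaming the enzyme.

This student, however, counted radioactive product after physically separating it from substrate. No probe had to brighten. She also calculated amounts of product, so the decline is not simply the fall in fraction ligated that accompanies saturation. The usual treatment is appropriate.

She should keep the full range and fit v = Vmax[S]/(Km + [S] + [S]²/Ki) by nonlinear regression. The highest concentrations are especially useful because they carry most of the information about Ki. She should then compare the residuals with those from a plain Michaelis–Menten fit, divide Vmax by the enzyme concentration to obtain kcat, and give confidence intervals, since the three fitted parameters can be strongly correlated.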